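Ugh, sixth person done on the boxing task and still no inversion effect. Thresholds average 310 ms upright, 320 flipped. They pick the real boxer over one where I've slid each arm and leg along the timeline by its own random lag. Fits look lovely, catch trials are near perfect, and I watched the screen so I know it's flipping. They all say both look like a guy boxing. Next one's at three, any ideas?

My bet is the foil. Sliding whole limbs preserves each limb's motion and a plausible body, hence two guys boxing. Flipping probably degrades both alike, so thresholds can match even though people see a boxer. Scrambling within limbs leaves only the target looking human, which helps most upright.

Before three, add a version that draws three lags and assigns them to each limb's three joints in a fresh random order. Try it yourself both ways up, letting the staircase go much lower, as upright thresholds may roughly halve. That's less certain with a lone boxer, so run your participant as a pilot on both versions. An inversion cost only with within-limb lags would point to the foil.

Also check for jumps where lags wrap around, or limbs drifting off the torso in your current version. Crop from longer recordings for the former, and lag relative to the shoulder or hip for the latter. Ask the next person how they chose, too.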